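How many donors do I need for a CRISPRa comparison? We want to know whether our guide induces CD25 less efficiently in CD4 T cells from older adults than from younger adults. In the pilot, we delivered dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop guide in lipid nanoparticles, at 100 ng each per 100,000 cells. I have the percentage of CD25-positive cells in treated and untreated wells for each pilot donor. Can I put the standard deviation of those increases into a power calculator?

Best answer: Those increases may not measure your guide. At equal masses, MS2-p65-HSF1 (MPH) is in large excess and can activate a promoter without targeting. You could end up powering a study of age differences in that background. Fix the mixture first.

1. Begin near 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide, about 0.8 : 0.00625 : 1. This ratio rests on limited evidence from reporter lines, so check it in your cells.
2. Using separate particles, vary only MPH from 100 ng to 0.1 ng, and include zero. Pair your guide with a scrambled MS2-loop guide at each amount.
3. Take the lowest amount where targeting minus scrambled is near its peak and scrambled remains close to untreated.
4. Co-encapsulate at that ratio, titrate the total dose and recheck scrambled.

Then repeat the pilot with both guides for every donor, allowing resting cells several days to respond. Use the standard deviation, s, of the targeting-minus-scrambled values. For 80% power at two-sided 5% significance, you need roughly 16s²/Δ² donors per group, where Δ is the age difference worth detecting. Choose Δ knowing that specific activation may involve only a minority of cells.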